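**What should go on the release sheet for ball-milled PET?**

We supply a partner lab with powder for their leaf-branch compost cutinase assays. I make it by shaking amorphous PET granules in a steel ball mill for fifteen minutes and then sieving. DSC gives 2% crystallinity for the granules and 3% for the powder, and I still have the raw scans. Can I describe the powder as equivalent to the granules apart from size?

**Best answer:** Measure the height of the glass transition step in both materials before you sign. Milling can convert mobile amorphous PET (MAF) into a rigid amorphous fraction (RAF) that cutinase attacks less readily. Crystallinity misses this change, but the step shrinks because only MAF produces it.

Use triplicate first heatings with heat capacity calibrated. Project the baselines from both sides to the transition midpoint, avoiding relaxation and cold-crystallization peaks. Divide their separation in W/g by the heating rate in K/s to obtain ΔCp. With your crystallinity Xc expressed as a fraction, calculate:

MAF = ΔCp/(0.405 J/(g·K))

RAF = 1 − Xc − MAF

Put all three fractions on the sheet, and release the powder only if each matches the granules. Three percentage points for Xc and five for MAF and RAF are unvalidated starting limits. Test them by digesting cooled and uncooled grinds of equal sieve size.

If MAF has given way to RAF beyond your measurement uncertainty, reject the lot. Start again with granules frozen in liquid nitrogen, and keep the jar cold.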